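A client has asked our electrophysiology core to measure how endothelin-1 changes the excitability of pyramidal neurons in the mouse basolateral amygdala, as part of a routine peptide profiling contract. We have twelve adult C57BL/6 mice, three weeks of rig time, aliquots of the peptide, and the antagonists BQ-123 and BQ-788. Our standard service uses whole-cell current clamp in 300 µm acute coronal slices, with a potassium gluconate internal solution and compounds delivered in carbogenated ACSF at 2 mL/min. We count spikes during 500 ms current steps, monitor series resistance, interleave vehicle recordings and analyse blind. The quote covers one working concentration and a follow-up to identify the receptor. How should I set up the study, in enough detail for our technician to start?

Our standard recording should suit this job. The concentration needs care, because endothelin-1 is a powerful vasoconstrictor and slices contain vessels. Could their contraction disturb a patched cell even without blood flow? Moving tissue might spoil the recording and mimic inhibition, which neither vehicle nor receptor blockers would expose.

Reasoning raises that possibility, but it took experimental measurement to suggest where it begins. Nanomolar doses tend to constrict vessels, unsettle recordings and silence cells, whereas around 200 pM can alter firing with the patch intact. That boundary is only roughly known.

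The technician should first watch a large vessel at 50, 100 and 200 pM, using fresh slices, and keep the highest dose that leaves it still and series resistance within 15% for thirty minutes. For 200 pM, add 100 µL of 100 nM stock to 50 mL of ACSF. Half the remaining mice then go to peptide versus coded vehicle, with 500 ms steps from 0 to 500 pA. The rest test each antagonist, first alone and then with that same peptide dose.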